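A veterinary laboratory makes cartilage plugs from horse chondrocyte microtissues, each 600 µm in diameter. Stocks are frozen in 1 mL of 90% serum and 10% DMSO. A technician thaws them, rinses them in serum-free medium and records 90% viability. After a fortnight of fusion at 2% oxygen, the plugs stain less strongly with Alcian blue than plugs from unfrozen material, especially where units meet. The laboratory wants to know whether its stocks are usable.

**1. Does 90% viability show that the fusing surfaces are healthy?**

It does not. At uniform cell density, a shell of thickness t holds 1 − (1 − t/R)³ of the cells. With R = 300 µm, the entire outer 10 µm holds only about 10%. Every surface cell could be dead.

**2. Which handling step is suspect, and why?**

The rinse removes protein and DMSO together. The sudden drop in protein osmotic pressure is thought to kill exposed cells, which apparently remain trapped in matrix at the joints. Lasting seams with little glycosaminoglycan can result.

**3. What should be tried before discarding the stocks?**

Thaw a new vial at 37 °C and wash it in 10 mL of warm, DMSO-free medium with 90% serum. Soak for five minutes each in warm 50% and 10% serum, then wash into serum-free medium. The mechanism is unproven and the benefit needs confirming in horse tissue. Compare with matched directly rinsed and unfrozen samples, using confocal live/dead imaging and day-fourteen Alcian blue sections.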